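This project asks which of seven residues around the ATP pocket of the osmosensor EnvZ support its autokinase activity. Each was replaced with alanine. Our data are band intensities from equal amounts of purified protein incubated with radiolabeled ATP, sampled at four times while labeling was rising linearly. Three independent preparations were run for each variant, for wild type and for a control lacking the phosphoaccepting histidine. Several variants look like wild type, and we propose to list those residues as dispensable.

Wild-type-like results can conceal a weak kinase when they come from a downstream cellular reporter, which residual activity may drive fully. These intensities record autophosphorylation itself, in its linear range, so we will take them at face value.

We will fit background-subtracted label per protein against time and divide each slope by the wild-type slope. The cutoff will be 0.5, provided that lies outside wild-type variation. Residues whose confidence intervals lie wholly above it will be called dispensable under these conditions, those wholly below it important, and the rest unresolved.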